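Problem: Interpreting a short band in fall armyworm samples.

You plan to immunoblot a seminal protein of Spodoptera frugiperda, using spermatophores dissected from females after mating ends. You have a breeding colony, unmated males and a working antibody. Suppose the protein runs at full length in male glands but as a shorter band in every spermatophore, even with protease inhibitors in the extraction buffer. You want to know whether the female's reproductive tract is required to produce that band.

Every spermatophore on this blot formed inside a female. Each has lain against her tissues and secretions, so an enzyme from either sex could have made the short band, and more dissections will not separate the two.

The related moth Spodoptera exigua offers another route. A male whose mate is removed five minutes into copulation completes his spermatophore outside her, and the material is suitable for immunoblotting. His accessory gland protein PBP4 is still cleaved in it, likely by a protease of his own. This works in laboratory S. exigua, but it is not established for fall armyworm, so begin by seeing whether your males will finish.

1. Set out pairs, including spares, and note when each couples.
2. Five minutes later, gently remove the female.
3. Leave the male alive and watch him. Do not sample at separation, because he needs to carry on producing the spermatophore.
4. Collect the spermatophore if and when he completes it.
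5. Let other pairs mate naturally, and dissect those females.
6. Freeze both kinds at the same interval after coupling began, once both are finished. Cleavage progresses with time, so unequal ages could look like an effect of the female.
7. Extract them identically and blot them side by side, with virgin male accessory glands to show the protein before transfer.

A short band that is present in externally completed spermatophores and absent from virgin glands means that cleavage does not need the female's continued presence. It does not prove that the enzyme is male, since secretions picked up during coupling could supply or activate it.

If your males do not finish, keep dissecting and report the cleavage without assigning it to either sex. If they do, base your answer on the spermatophores they complete alone.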